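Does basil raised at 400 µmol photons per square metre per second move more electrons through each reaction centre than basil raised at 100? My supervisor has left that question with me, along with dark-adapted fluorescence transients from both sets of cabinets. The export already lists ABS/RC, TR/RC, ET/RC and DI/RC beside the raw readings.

Testing those columns alone could rank the treatments backwards. They ignore excitation transfer between photosystems, which slows the early rise and varies with growth light.

I'll estimate curvature per trace as C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). The numbers denote microseconds, FJ is the 2 ms reading, and Fm is the peak.

After confirming that the export uses F50 as origin, I'll scale each row's fluxes by its 1 + C. Both sets get tested and reported, since the corrected ones rest on a debated model.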